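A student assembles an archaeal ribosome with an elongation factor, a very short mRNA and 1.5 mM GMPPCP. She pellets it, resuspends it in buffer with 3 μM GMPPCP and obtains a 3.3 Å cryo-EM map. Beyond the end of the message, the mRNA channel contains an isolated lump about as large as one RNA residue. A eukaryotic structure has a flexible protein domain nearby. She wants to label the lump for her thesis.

**What should she fit first?** She should try GMPPCP, seeking a stacked base and phosphates near basic residues. Empty RNA sites can hold free nucleotides, and a domain would be far larger.

**Doesn't the 500-fold dilution exclude it?** No. The channel was exposed to 1.5 mM, and pellets can bring along both liquid and bound nucleotide.

**What may she write if it fits?** She may call it consistent with GMPPCP and probably a preparation artifact, stating the assembly concentration. Evidence for such retention is thin, so she should check by omitting or replacing the analog.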